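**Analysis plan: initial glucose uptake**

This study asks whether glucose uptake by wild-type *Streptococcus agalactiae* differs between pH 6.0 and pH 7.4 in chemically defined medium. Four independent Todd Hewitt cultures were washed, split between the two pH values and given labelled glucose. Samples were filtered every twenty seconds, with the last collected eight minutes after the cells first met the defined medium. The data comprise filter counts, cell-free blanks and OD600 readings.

We will interpret differences as physiological responses of the wild type. Genotype would be in doubt after overnight growth in defined medium, which can enrich mutants of the fatty acid synthesis repressor FabT. Enrichment requires generations of growth, however, and eight minutes allows less than one. No *fabT* sequencing is therefore planned.

We will subtract blanks, convert counts to glucose using the specific activity, and divide each initial linear slope by OD600 and sample volume. Rates will be paired by culture, and we will report their mean difference with a 95% confidence interval.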